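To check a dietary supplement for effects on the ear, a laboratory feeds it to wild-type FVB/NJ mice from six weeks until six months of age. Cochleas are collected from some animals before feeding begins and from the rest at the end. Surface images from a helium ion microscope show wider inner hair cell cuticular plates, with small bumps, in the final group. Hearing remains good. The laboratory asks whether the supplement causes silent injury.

**1. Do the images establish injury?**

They do not. Normal FVB/NJ plates can enlarge and form knobs by about four months despite good hearing, and this microscope also shows only surfaces.

**2. Which group is missing?**

The design needs untreated six-month-old colony mates, imaged at the same cochlear position and angle. They also test whether this change, known from one colony, occurs locally.

**3. What settles a doubtful bump?**

Examine radial sections by transmission electron microscopy. Normal plates stay uniformly dense, whereas injured ones may be interrupted or displaced sideways.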